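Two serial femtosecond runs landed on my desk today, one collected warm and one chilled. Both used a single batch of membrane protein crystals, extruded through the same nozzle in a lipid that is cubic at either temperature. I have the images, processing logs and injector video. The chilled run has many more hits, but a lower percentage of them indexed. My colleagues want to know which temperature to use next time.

Hits arise when crystals lie along a pulse's path through the lipid. Warm material keeps breaking off, but chilled material can stiffen, widen and form lumps under the pulses, even from the same nozzle. That can roughly double hits, while shots containing several crystals index less readily. I therefore shouldn't read the lower percentage as damage yet. I'll average dozens of beam-on diameters per run and look for overlapping lattices. Then I'll multiply hit fraction by indexed fraction and choose on that product, which may well favor the cold.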